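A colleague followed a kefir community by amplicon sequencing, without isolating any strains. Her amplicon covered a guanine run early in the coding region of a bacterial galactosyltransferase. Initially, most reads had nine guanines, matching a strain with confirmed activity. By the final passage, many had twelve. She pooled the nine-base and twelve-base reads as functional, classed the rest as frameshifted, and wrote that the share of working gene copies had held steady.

The twelve-base reads encode an extra glycine, and nobody has tested that protein. One added residue can abolish activity despite an intact frame, so the steady total could conceal a decline. Label those reads unresolved. For each passage, report A/N to (A + U)/N, with A nine-base reads, U twelve-base reads and N total reads. Evidence for this sensitivity comes from one enzyme, so twelve may yet work. To decide, recover several independent twelve-base isolates, confirm their lengths and acceptor production, and assay galactosylation beside active and frameshifted controls.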